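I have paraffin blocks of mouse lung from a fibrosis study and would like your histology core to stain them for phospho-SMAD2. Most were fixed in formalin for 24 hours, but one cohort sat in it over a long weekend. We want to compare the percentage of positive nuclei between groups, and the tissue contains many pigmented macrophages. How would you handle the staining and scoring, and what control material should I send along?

I'd stain with a rabbit monoclonal against C-terminal phospho-SMAD2 (Ser465/467), using an alkaline phosphatase polymer, red chromogen and light hematoxylin, because brown DAB is easily confused with macrophage pigment.

We'd first pilot 4 µm sections from both fixation groups, comparing 20 minutes of retrieval at pH 6 and pH 9 and three antibody dilutions. The study would then run together under one protocol, on freshly cut sections. Longer fixation can weaken staining, so compare groups within each cohort. If the weekend cohort is an entire treatment group, fixation and treatment can't be reliably separated.

For scoring, I'd use QuPath on blinded whole-slide scans, excluding pigmented cells and large airways and vessels, with one nuclear threshold set from the controls. Report percent positive per mouse, with fibrotic and preserved areas separate. An H-score is worth adding, since normal lung already has many positive nuclei.

Please send untreated lung, known fibrotic lung and a spare block from each cohort, which will also supply no-primary and isotype controls. The best specificity control is a pair of embedded cell pellets, such as A549 given TGF-β1 (5 ng/mL, one hour) with or without 10 µM SB-431542 pretreatment. Fix half of each for 24 hours and half for 72 to gauge the weekend's effect, and include each block's fixation time on your sample list.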